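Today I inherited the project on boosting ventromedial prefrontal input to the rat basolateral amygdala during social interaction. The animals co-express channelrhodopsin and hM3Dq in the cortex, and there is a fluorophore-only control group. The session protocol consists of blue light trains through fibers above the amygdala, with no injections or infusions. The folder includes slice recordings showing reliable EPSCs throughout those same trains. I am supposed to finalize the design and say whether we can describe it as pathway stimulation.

Seeing hM3Dq in this projection makes me pause over what actually drives the terminals. If we were putting CNO into the amygdala, I could not assume stronger transmission, because activating that receptor on terminals can reduce evoked release. The evidence is slim and different labs get different answers. Anyone adding that arm should first compare EPSCs before and after CNO in our own slices.

But these sessions use only light. The rats receive no agonist, so drug-induced suppression has no way to occur. Channelrhodopsin drives the axons, and the recordings already show that our trains produce postsynaptic responses. I have no reason to delay the project for a CNO experiment.

I will use the normal optogenetic design, with counterbalanced light-on and light-off sessions in both groups. I will score social interaction blind, test the group-by-light interaction, and measure distance traveled in case stimulation changes movement. Afterward I will confirm expression and fiber placement. We can call this terminal stimulation, with the customary note that spikes traveling backward may recruit collaterals.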